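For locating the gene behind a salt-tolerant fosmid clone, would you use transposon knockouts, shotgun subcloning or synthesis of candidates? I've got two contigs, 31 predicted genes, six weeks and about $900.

I'd use transposon knockouts. They need no guess about gene function, can reveal operons, and should fit your time and budget, with roughly $500 to $600 for an in vitro kit and the rest for sequencing and primers. Get a quote first, as it will be tight.

1. In week one, retransform the fosmid into fresh host to confirm that tolerance travels with it. Test about 3 to 7% NaCl against a control fosmid and choose the concentration that separates them best, keeping copy induction consistent. I'd also get whole-fosmid nanopore sequencing, usually under $100, because your gene could lie in a gap between contigs. Keep the vector in that assembly, since the contigs could instead be unrelated inserts separated by two vector copies, though knockouts work either way.

2. In week two, mutagenize about 200 ng of fosmid with EZ-Tn5 KAN-2 or an equivalent, using equimolar transposon to favor single insertions. Electroporate and select on ordinary LB with 12.5 µg/mL chloramphenicol and 50 µg/mL kanamycin, assuming the usual vector.

3. In week three, pick 192 to 288 colonies into microplates, giving several hits per average gene. Replicate them with and without added salt, keeping a master plate because the mutants you want are those that fail on salt.

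4. In week four, retest the sensitive mutants and Sanger sequence 10 to 15 outward from the transposon. Several independent insertions in one gene or operon are your evidence.

5. Use the last two weeks to PCR-clone the candidate with its upstream region and show that it confers tolerance alone. This matters because insertions can also silence downstream genes.

Shotgun subcloning is the fallback if no knockout loses tolerance, as can happen with redundant genes. It is also the better first choice if salt kills your control cleanly and the kit is too expensive. Clone 3 to 6 kb partial Sau3AI fragments into a BamHI-cut vector and select on salt, accepting that you may split an operon.

I'd skip synthesis, since your budget buys only a handful of guesses and you can amplify any obvious candidate from the fosmid.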